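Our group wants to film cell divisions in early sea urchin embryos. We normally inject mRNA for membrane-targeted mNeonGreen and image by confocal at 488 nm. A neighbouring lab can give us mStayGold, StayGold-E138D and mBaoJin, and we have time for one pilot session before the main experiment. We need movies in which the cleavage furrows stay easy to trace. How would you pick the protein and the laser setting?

Spend the pilot measuring how bright each protein is in your embryos. Picking the flattest bleaching curve and turning the laser down could leave you with stable images too faint to trace. In day-old zebrafish, all three fade more slowly than mNeonGreen, yet only mStayGold about matches its brightness. E138D gives around half, and mBaoJin is dimmer too. That order may not hold in sea urchins.

Build all four with the same membrane tag and codon optimisation. Inject equal amounts into separate groups, each with a fixed amount of membrane-targeted mScarlet3 mRNA to account for injection volume. At the stage you will film, use identical settings, remove each channel's laser-off background, and divide mean green by mean red. Compare the embryo averages.

For any dimmer candidate, try dividing your usual power by its brightness relative to mNeonGreen, and verify the signal. Then compare fading from equal starting signals and check that cleavage proceeds normally.

Make mStayGold your first choice, and keep your current power if its ratio matches mNeonGreen's. Otherwise, take the candidate that lasts best at matched signal with healthy embryos.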